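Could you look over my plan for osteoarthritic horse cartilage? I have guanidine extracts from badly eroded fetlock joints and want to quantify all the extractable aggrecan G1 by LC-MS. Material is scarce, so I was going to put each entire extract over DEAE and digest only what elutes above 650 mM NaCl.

Measure G1 in unfractionated extract. Degraded cartilage accumulates cleaved G1 that has lost the chondroitin sulfate region, so it largely misses the high-salt pool. That loss can outweigh the cleanup and leave you with weaker peptides. At equal loading, the signal ratio is roughly G1 recovery divided by total protein recovery.

This expectation comes from limited aortic evidence, so fractionate one small portion and compare it with its extract, deglycosylating and digesting both identically. Examine each domain separately, because rising G3 can mask falling G1 in the aggrecan total.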